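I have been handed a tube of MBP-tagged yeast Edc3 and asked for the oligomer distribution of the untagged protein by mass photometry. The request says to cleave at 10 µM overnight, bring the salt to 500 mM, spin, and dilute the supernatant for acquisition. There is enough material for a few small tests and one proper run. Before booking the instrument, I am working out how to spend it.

A rushed histogram could describe only the minority that escaped the pellet. Edc3 condenses below 1 µM and resists salt and glycerol, so I need arginine, added early because day-old condensates require more. Within an hour of condensation, I will test 0, 50, 100, 250, 500 and 750 mM, pH-adjusted, at equal protein concentration. I will use the lowest dose whose supernatant band nearly matches the unspun band. I will measure that day, diluting just before acquisition, matching arginine in blanks and calibrants, and comparing two residual concentrations in case oligomers weaken.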